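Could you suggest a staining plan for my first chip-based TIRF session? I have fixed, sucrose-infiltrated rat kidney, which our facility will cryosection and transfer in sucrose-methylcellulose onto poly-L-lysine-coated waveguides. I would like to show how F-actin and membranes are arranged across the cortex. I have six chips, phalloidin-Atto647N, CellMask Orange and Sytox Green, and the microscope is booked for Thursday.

Use your chips as three pairs carrying neighboring sections, and keep phalloidin and CellMask on different members of each pair. Together they leave dense deposits of actin label on the waveguide, where excitation is strongest. Phalloidin alone doesn't do this, and the Atto565 conjugate is affected too, so buying it won't help.

1. Clear the pickup medium with three 10-minute PBS washes at 37 °C, since residue masks binding sites.
2. Give one chip phalloidin at about 1:100 and its partner CellMask at 1:2,000, in PBS for 15 minutes at room temperature. Wash twice for 5 minutes in separate dishes.
3. Add Sytox Green at 1:500 to both for 10 minutes to provide landmarks. Wash twice and mount.
4. CellMask coats the chip as well, so illuminate through the waveguide until the off-tissue glow stops falling, then record membranes.

Support for this is qualitative, so confirm that actin follows brush borders and that nearby bare waveguide is clean. The pairs will let you compare tissue architecture, though not fine colocalization.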